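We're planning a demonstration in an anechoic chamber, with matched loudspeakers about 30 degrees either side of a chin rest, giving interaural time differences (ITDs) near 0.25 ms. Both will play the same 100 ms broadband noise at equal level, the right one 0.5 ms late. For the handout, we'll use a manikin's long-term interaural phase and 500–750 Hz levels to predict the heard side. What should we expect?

Most people would ask about wall reflections, which your chamber takes care of.

I would ask instead whether a narrow, time-averaged measurement can speak for a wide, fluctuating signal. When an imbalance reverses from region to region, its size in one place says little about its net effect. And a fluctuation with a mean of zero can still drive a detector that is more sensitive during one part of it.

Each ear receives both loudspeakers. The arrivals are about 0.75 ms apart at the left ear, producing cancellation near 670 Hz, so your manikin should show the right ear stronger in that band. Higher up, the imbalance should reverse. With little guidance from average phase, your handout would say right, and I suspect that your audience will say left.

Over headphones, the lagging side wins when delay equals ITD, because the level differences then agree across frequency. At 0.5 ms they alternate and listeners mostly report the lead. The overlap contributes to this despite its neutral phase. One plausible account is that listeners stress moments when a band's envelope is climbing, and ITDs then tend to favor the lead.

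Loudspeakers add head shadow, so check before printing. Plot the manikin's level difference from 0.2 to 11 kHz, and if it alternates, pencil in the left. Then have several listeners report the side at 0.25 and 0.5 ms, with the leading loudspeaker randomized, and write the handout from their answers.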